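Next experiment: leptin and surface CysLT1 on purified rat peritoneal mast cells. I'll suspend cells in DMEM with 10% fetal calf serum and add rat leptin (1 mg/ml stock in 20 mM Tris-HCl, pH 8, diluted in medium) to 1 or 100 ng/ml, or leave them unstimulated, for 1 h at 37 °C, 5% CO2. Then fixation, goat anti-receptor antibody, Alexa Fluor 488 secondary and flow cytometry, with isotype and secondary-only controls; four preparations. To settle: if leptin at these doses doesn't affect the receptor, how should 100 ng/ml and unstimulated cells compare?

The obvious expectation is that the two should look the same. Their fluorescence histograms should overlap, and the ratio of background-corrected medians, treated over unstimulated, should scatter around 1 across the four preparations.

The one thing that treated cells receive besides leptin is its Tris-HCl buffer, and the unstimulated cells have no matching vehicle. To create a difference, the Tris would have to shift the pH or osmolarity, act on the cells as a weak base, or interfere with fixation by reacting with aldehyde. Those effects generally need millimolar concentrations.

Going from 1 mg/ml to 100 ng/ml is a 10,000-fold dilution, all made in medium, so 20 mM Tris becomes 2 µM. At 1 ng/ml leptin it is 20 nM. Standard DMEM contains roughly 44 mM bicarbonate, about twenty thousand times the higher Tris concentration, and the serum adds further buffering. The pH will be set by the medium and the CO2, equally in all tubes. The added solute amounts to a few micro-osmoles per litre against roughly 300 milliosmoles per litre. As for fixation, the medium's own amino acids supply thousands of times more reactive amine than the Tris does. None of these routes could measurably alter receptor staining, so medium alone is an adequate comparator.

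Individual tubes will still differ a little through handling and staining, and baseline brightness may vary between preparations. I will therefore compare each treated sample with its own unstimulated partner, after subtracting the isotype signal. The isotype and secondary-only tubes should also look alike between conditions.

The straightforward expectation holds. If leptin does not affect the receptor, cells given 100 ng/ml and unstimulated cells should show the same surface CysLT1 staining within ordinary experimental scatter, with no consistent shift in either direction.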